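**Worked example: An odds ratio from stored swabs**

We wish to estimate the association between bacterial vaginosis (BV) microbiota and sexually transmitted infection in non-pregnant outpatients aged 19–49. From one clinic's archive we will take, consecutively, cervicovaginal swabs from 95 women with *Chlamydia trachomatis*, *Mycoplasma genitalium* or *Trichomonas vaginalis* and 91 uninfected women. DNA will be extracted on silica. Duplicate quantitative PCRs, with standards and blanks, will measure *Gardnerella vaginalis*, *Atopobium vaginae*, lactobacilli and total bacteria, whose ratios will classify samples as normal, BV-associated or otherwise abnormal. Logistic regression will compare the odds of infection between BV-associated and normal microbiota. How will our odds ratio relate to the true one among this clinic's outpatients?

The women were selected by infection status, so about half are infected, probably far more than in the clinic as a whole. This prevents us from estimating prevalence or absolute risk, but does it distort the odds ratio? Sampling infected women more heavily multiplies the odds of infection by the same factor in both microbiota groups, and that factor cancels. Only the regression intercept shifts. Bias would require selection to depend also on microbiota, which consecutive sampling from one archive gives no reason to expect.

Our odds ratio should therefore estimate the clinic's true one, apart from sampling error. With 186 women, expect a 95% interval extending roughly twofold in either direction.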